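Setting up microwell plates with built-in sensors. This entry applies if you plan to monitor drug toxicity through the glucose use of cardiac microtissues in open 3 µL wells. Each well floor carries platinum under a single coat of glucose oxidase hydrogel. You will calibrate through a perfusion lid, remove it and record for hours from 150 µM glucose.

Put enzyme-free coated electrodes in the wells, and leave some wells without tissue. These expose the sensor's own peroxide, which accumulates in unperfused liquid and inflates glucose readings.

If that signal is large, scale background-subtracted current by remaining volume over starting volume and try fitting two decaying exponentials. Begin by treating the faster as glucose depletion and the slower as peroxide clearance, but reconsider if a peroxide-only well decays at the faster rate. Measure glucose independently in harvested tissue wells. If those values contradict the fit, judge toxicity from the assay.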